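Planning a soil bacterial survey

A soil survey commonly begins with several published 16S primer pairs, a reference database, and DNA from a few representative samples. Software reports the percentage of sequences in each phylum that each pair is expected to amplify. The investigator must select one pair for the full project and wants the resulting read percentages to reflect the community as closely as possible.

Predicted coverage is an unreliable guide even to the direction of abundance error. If p is a taxon's initial share of gene copies and a is its fold amplification, its share of reads is pᵢaᵢ/Σ(pⱼaⱼ). Any taxon that outpaces the community average becomes overrepresented. Mild annealing conditions, poorly matched competitors, or local lineages unlike the references could let a supposedly neglected phylum do so. Selection therefore requires measurement.

Start by evaluating the candidates against an up-to-date database with both total mismatch counts and weighted scores, such as those of PrimerProspector. The simpler counts may correspond better to sequencing. Regard each predicted gap as a hypothesis, and sequence one set of replicated extracts with all candidates under the intended survey conditions.

The most important step is an independent measurement of those very extracts. Use qPCR to quantify the dominant taxa, any taxa with predicted gaps, and total bacteria, preferably with two assays for the last. Calibrate with plasmid standards and examine efficiencies and melting curves. Taxon copies divided by total copies give the qPCR share. For every pair, calculate read share divided by qPCR share for each taxon, along with the rank correlation across taxa. Assess high and low ratios alike against replicate variation, since one taxon's surplus creates apparent shortages elsewhere.

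Next, assign taxonomy to each amplicon length peak. Many Alphaproteobacteria yield short products across V3, and narrow size selection may discard them. Finally, adopt the pair offering the best combination of qPCR agreement, richness at a common depth, reproducibility, and low organelle recovery.

Evidence on these reversals and on the two scoring methods is limited, and it establishes no mechanism or correction factor. Predicted losses can be real, particularly with 3′ mismatches or stringent annealing. Since qPCR has primer biases of its own, verify important discrepancies with a mock community or shotgun sequencing.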